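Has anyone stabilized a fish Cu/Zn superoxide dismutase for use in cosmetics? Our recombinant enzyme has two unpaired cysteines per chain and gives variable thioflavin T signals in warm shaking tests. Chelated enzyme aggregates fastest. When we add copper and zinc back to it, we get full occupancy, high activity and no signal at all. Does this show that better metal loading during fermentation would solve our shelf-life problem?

It does not, because loading in a tube and loading in cells may yield chemically different proteins. Copper can irreversibly oxidize unpaired cysteines without lowering occupancy or activity. In human SOD1, that change can accompany a complete failure to aggregate. The link is correlational and may not hold for your enzyme, so check directly.

Take enzyme straight from purification and measure its metals. Label it alongside your chelated and reloaded lots, using 0.5 mg/ml protein, 3 mM freshly made 5 kDa maleimide-PEG and 1% SDS for three hours at pH 7 and 37 °C. If reloaded chains shift less on SDS-PAGE than the freshly purified ones, they have lost thiols. Follow up by looking for +32 or +48 Da species and relabeling a reduced, desalted aliquot.

Next, stress all lots together under conditions that aggregate the freshly purified enzyme, including a reloaded portion chelated again. If thiols are retained and chelation brings aggregation back, metal binding explains the benefit. If not, base your fermentation decision on cell-loaded enzyme of known occupancy versus chelated enzyme.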